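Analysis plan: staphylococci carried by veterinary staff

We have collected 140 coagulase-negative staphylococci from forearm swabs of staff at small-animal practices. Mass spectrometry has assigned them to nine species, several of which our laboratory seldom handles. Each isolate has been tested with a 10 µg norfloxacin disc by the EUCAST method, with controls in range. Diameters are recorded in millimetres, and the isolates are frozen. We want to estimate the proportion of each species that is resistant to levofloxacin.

Each zone will be judged against the usual size for its species as well as the 17 mm screening cutoff. A species with naturally large zones can acquire resistance and still pass. *Staphylococcus pettenkoferi* typically gives about 36 mm, yet its levofloxacin-resistant isolates can give 22–25 mm. Counting only screen failures could therefore underestimate resistance, and acceptable controls would give no warning.

1. We will keep one isolate per person per species and plot each species separately. Pooling would hide a reduced zone among the normal zones of other species.
2. We will locate each main cluster of large zones and flag isolates lying between it and 17 mm. For *S. pettenkoferi*, we will start by flagging zones below roughly 30 mm. This trigger is unvalidated and will not be transferred to other species.
3. Flagged isolates will remain unclassified until we have a levofloxacin minimum inhibitory concentration (MIC) by broth microdilution. We will also test screen failures, since resistance to norfloxacin alone occurs.
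4. Following EUCAST version 15, MICs above 1 mg/L will count as resistant, and those above 0.001 up to 1 mg/L as "susceptible, increased exposure". Flagged isolates that cannot be tested will be listed as "not determined", with the reason.
5. Disagreements between disc and MIC will be checked by gradient strip, supported where possible by sequencing gyrA and parC. Confirmed resistance will override the screen.
6. For the unfamiliar species, we will also measure MICs on the remaining isolates, plot them against zones, and place the trigger near the main cluster's lower edge. The miss rate will be the number of resistant isolates passing the screen divided by all resistant isolates.

We will report resistance proportions and miss rates with confidence intervals. The evidence in *S. pettenkoferi* is thin, so we will neither assume that other species share the problem nor present our triggers as breakpoints.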